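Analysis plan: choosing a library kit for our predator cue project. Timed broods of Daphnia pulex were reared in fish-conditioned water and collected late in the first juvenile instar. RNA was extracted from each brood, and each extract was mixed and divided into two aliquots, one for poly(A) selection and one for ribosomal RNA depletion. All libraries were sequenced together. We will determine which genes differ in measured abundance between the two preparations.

Molt phase can confound late-instar comparisons when the groups contain different broods, since same-aged broods may fall unevenly into sub-stages. Such designs call for measuring kkv and nvd1, matching sub-stages, and adjusting for phase. Here, both preparations come from the same extract, so phase is identical within every pair and cannot create a difference between kits.

We will therefore run the ordinary paired analysis, testing `~ brood + kit` against `~ brood` at a 5% false discovery rate. Every pair passing quality control will be included, without marker-based matching.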